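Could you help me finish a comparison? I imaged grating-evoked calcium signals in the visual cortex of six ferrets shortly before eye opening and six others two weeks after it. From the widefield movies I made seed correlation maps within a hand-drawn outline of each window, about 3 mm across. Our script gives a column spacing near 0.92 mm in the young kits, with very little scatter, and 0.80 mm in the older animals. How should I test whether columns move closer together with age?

First find out whether your script returns 0.92 mm with no columns present. A wavelet search always picks a best wavelength. Broad correlation cut off by your outline forms a plateau whose edges can drive the fit, so tight scatter may only reflect similar windows.

1. Fill each animal's outline with a constant correlation and fit it with identical seeds and settings. If the script subtracts the mean, use a smooth, nonperiodic decay with matched noise instead.
2. Within each age, compare real and null wavelengths with a paired test across animals. Report both and the confidence interval of their difference.
3. Inspect broadly filtered maps for repeating patches and for correlation that dips and rebounds with distance.
4. Apply the young kits' outlines to clearly modular maps. If the spacing survives, those windows could reveal comparable columns.

Compare ages only if both show patches and depart from their nulls. Otherwise, report that evoked spacing could not be established in the failing group. Modules might still be hidden beneath widespread activation, or appear in spontaneous activity.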